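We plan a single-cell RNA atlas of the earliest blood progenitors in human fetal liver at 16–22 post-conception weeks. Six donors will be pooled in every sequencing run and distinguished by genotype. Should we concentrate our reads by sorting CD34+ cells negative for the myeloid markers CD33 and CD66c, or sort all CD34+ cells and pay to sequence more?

Confounding of donor with batch is the obvious concern, but pooling takes care of it. More consequential is letting markers characterised after birth decide which prenatal cells are examined, since unrelated populations can share a label in an unfamiliar state. A zebrafish pacemaker reporter, for example, also marks the heart's covering cells, which masquerade as pacemaker tissue in certain mutants. Here primitive cells could masquerade as myeloid, and the atlas would omit part of its intended subject without revealing the gap.

Sort all CD34+ cells. At these ages, CD66c and CD33 each label a substantial fraction of them, potentially over half, and CD66c cannot be read as marking a small committed branch. Record both in separate channels beside CD38, CD45RA, CD90 and CD49f. Consider excluding either in later runs only if plots from each donor show that virtually no phenotypic stem cells would go with it.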